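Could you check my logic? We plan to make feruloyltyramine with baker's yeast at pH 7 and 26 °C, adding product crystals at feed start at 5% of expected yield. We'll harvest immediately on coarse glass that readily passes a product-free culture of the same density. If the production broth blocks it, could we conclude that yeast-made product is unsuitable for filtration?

The yeast cells are the natural suspects, but your filter passes them at that density. I'd look instead at judging a solid's behaviour after you have influenced how it grows. Material deposited on a multitude of starting particles can remain fine and plug a filter, even though it would drain well if formed differently.

In your plan, the added crystals could have that effect. In E. coli cultures, such seeding appears to worsen filtration, probably through smaller particles, although that rests on little evidence. I can only suspect the same in yeast, but you might reject a workable host because of your own addition.

So a blockage wouldn't justify that conclusion. Run the conversion first without crystals, allowing the product to supersaturate and nucleate spontaneously. With E. coli this gives filterable broth at the same titer, and the passing drop in respiration occurs either way. Follow CO2 output, since yeast may recover differently, and filter fresh. If you still try seeds, compare filtration time and recovery with that unseeded control, using equal volumes. If seeding is to blame, the unseeded broth should drain clearly faster.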